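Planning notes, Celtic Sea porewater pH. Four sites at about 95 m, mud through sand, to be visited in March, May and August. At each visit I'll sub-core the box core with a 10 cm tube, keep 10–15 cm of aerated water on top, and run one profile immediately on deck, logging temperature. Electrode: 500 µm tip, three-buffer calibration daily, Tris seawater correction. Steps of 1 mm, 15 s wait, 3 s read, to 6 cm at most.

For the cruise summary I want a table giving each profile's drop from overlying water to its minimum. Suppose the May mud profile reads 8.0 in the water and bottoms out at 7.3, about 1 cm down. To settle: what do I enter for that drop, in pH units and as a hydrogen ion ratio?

The entry is a difference between two readings from one electrode within one profile. Any constant calibration offset, including the Tris seawater correction, cancels in that subtraction. A slope error would remain, but even a 3% error changes a 0.7 unit drop by only about 0.02. Warming on deck should have a similarly modest effect, since the minimum at 1 cm is reached within a few minutes of entering the sediment, and temperature is logged.

Patchiness also deserves consideration. Burrows and local organic matter could plausibly shift the minimum by a tenth of a unit or more between insertion points. That would matter if a similar difference between May and August were attributed to season. The table, however, reports each profile's own drop, and variation elsewhere in the core does not alter that quantity. It is enough to label each entry as a single profile.

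Finally, a 500 µm tip and a finite settling time could smooth a very sharp minimum. A decline developing over about a centimetre is well resolved by 1 mm steps, however, and 15 seconds should be adequate for the small changes between steps. Any underestimate is likely to be below the reported precision.

The drop is 8.0 − 7.3 = 0.7 pH units. The corresponding hydrogen ion ratio is 10^0.7, or about 5.0, representing a rise from about 10 to 50 nmol per kg on the seawater pH scale used for the correction. The May mud entry should therefore read as a drop of 0.7 pH units, with hydrogen ions about five times higher at the minimum than in the overlying water. The minimum's depth of about 1 cm and the measurement temperature belong alongside it.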